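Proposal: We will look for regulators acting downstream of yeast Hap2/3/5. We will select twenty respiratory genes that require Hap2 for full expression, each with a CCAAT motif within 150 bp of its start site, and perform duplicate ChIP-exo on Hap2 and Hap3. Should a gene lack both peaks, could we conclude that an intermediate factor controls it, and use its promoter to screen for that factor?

Review: The inference rests on two negatives obtained in the same way. When assays are open to the same failure, their agreement says little about whether it has occurred. A drug milled with a carrier, for example, can pass thermal, diffraction and infrared checks despite heavy losses, because none of them establishes how much intact drug remains.

Neither of your assays can distinguish an empty site from a complex that resists crosslinking or capture. About a third of occupied Hap2/3/5 sites escape ChIP, particularly near start sites, where your motifs lie. You could spend the project screening for an intermediary that doesn't exist.

Please describe these genes as candidate direct targets even if both peaks are absent. Consult other high-quality ChIP data, then test the remaining candidates without crosslinking or antibodies. I suggest mapping UV-induced pyrimidine dimers in wild-type cells, hap2 deletion cells and naked DNA. An occupied motif should show altered damage that reverts in the deletion. Since weak footprints can be missed and occupancy doesn't prove regulation, also mutate the motif before committing any promoter to the screen.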